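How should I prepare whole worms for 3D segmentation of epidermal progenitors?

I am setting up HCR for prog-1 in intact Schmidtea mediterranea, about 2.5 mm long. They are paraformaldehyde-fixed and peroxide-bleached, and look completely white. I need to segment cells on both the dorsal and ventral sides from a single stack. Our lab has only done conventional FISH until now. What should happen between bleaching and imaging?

Best answer: Most people carry over proteinase K from FISH. It gets label further in, but the cells stay about as dim, and segmentation needs them bright. An SDS soak helps with neither problem.

Put your white worms in DEEP-Clear S1 for half an hour at 37°C. It was designed to remove pigment, but it also makes HCR much brighter and more even with depth, possibly by loosening fixed tissue. Skip the protease, as combining them gains nothing.

After washing in 5× SSC with 0.1% Triton X-100, prehybridize for 30 minutes and apply 10 nM probes for two hours, all hybridization steps being at 37°C. Then move to about 23°C for four half-hour probe washes. Expect around three times the signal you would keep with warm washes. Amplify overnight as usual, with each hairpin at 60 nM. Mount in 80% glycerol, or ProLong Glass for long scans. Scale S4 will wipe out your signal.

This rests on limited evidence, so plot cell intensity against depth at fixed settings. Check the gentler washes with a no-probe sample and a biological negative.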